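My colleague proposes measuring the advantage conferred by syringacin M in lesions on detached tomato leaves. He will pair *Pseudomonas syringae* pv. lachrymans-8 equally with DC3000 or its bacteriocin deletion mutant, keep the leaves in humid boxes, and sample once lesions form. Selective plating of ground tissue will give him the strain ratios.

The mutant control is well chosen, but a single harvest from constantly humid leaves could miss the advantage. On filter discs, this pair shows bacteriocin suppression after drying and regrowth and none when left undried.

I recommend a corresponding cycle for the lesions. Hold them for two days at 32.5% relative humidity, mist them, and allow two more days at 100%. Treat both mixtures identically, with the competitors together throughout. Then divide the DC3000-to-target ratio by the mutant-to-target ratio. This separates the bacteriocin's contribution from differences in how the two pathovars tolerate drying. He should expect a shift of roughly tenfold toward the producer.

That schedule works in detached lesions, although whether they need the dryness or simply the extra days is unsettled. A set of both mixtures kept humid for the same four days will show whether drying helps, without explaining why. His conclusions should cover detached leaves only.

He should run the cycle as his main treatment, and switch to continuous humidity only if those time-matched leaves also show the advantage.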